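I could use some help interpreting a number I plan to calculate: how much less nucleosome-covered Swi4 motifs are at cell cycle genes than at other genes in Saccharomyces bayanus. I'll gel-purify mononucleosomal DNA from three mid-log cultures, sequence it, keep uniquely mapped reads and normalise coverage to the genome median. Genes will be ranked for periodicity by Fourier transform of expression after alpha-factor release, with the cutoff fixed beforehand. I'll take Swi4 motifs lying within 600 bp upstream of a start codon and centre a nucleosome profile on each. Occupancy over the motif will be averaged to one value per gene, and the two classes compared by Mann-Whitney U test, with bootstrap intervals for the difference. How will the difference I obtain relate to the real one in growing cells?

Mononucleosomal coverage reports how often a stretch of DNA is protected across the cells sampled. Your mid-log cultures mix all cell cycle stages, so it gives an average over the cycle, which is the appropriate quantity for growing cells. Dividing by the genome median puts both gene classes on the same scale, and taking one value per gene stops promoters with clustered motifs from counting repeatedly.

The main thing to consider is digestion bias. Micrococcal nuclease, the usual way to prepare this DNA, prefers AT-rich sequence, and gel purification loses fragments that have been overdigested. Promoters can therefore look somewhat emptier than they are. To manufacture or erase your difference, however, this would have to act much more strongly on one class than on the other. You are comparing the same motif, in the same 600 bp upstream window, within the same digests and libraries. Both classes sit in generally AT-rich yeast promoter sequence, so most of the bias is shared. Any remaining difference in flanking composition should have a modest effect beside the severalfold contrast in coverage between a nucleosome and a depleted region. Unique mapping likewise removes little from either class in such a compact genome.

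Some genes near the periodicity cutoff will be misclassified, which tends to narrow the gap slightly, but the cutoff is fixed in advance and uses independent expression data, so it will not create one.

Your difference should therefore have the same direction as the real one in growing cells and be reasonably close in size, expressed in units of genome-median occupancy, with the bootstrap interval describing the uncertainty from variation among genes.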